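How gentle is plain water? In an unbuffered plant extract, mild acidity turns arogenate into phenylalanine, so plants rich in arogenate appear to hold more phenylalanine than they do. Keeping the extract alkaline largely prevents this. Even an innocent-looking liquid can acquire enough reactivity to convert a fragile compound into its relative.

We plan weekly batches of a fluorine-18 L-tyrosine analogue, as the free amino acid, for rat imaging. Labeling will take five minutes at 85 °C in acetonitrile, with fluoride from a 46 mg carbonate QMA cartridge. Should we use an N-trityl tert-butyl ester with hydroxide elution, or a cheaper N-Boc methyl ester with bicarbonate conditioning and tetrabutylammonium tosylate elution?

The second route relies on a nominally mild solution leaving a sensitive molecule alone. But tosylate picks up basic anions from the resin, much as the water picks up acidity from the plant. Base probably removes the alpha proton, turning L into D, so the rats would receive a nearly racemic tracer.

Unlike the extraction, this problem appears to respond more to changing the molecule than the liquid. Tosylate leaves the Boc methyl ester at about 20% enantiomeric excess, barely above hydroxide. A Boc tert-butyl ester gives roughly 70–80%, and the trityl version over 99% even with hydroxide, though this ranking is only a guide.

1. Choose the N-trityl tert-butyl ester.
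2. If you ever elute with tosylate, rinse with 2 mL of water only. Bicarbonate makes the aqueous eluate more basic.
3. Confirm that your chiral HPLC method resolves a racemic standard.
4. Measure enantiomeric excess in precursor and product, as 100 × (S − R)/(S + R).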